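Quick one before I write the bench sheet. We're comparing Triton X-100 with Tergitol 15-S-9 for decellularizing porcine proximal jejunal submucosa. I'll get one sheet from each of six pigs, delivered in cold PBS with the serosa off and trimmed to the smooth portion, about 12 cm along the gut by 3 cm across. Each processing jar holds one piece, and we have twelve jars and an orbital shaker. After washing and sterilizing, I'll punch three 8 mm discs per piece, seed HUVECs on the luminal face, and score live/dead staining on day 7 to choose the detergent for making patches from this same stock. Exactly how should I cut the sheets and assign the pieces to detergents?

Six pigs and twelve jars let me put both detergents on tissue from every animal, so differences in age, thickness and time in cold PBS cancel within each pair. The three discs share a piece and a jar, which makes them subsamples and leaves me six paired comparisons.

What else would the cut separate? Halving across the gut gives an oral and an aboral piece, and the intestine does change along its length. But their centres would be just 6 cm apart in an organ many metres long, all within smooth proximal jejunum, so I expect little difference. Halving lengthwise would match that position while separating tissue nearer the mesentery from tissue farther away, where vessel entry and lymphoid content can differ. It would also leave 1.5 cm strips, with little margin around an 8 mm punch if the edges curl. Pieces of 6 by 3 cm share the same circumferential band and hold three discs comfortably.

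The jars and shaker don't worry me, since equal pieces get equal volumes and agitation, and each jar is independent. Residual detergent could kill HUVECs, but how well each washes out is part of what I'm choosing between, because the patches will come from this same stock and process.

Shaking does erase orientation, though. The two faces offer cells different surfaces and are hard to distinguish once decellularized. Ink could wash out or add its own chemistry, whereas an asymmetric notch adds nothing.

I'm confident in a simple paired design. Cut each sheet crosswise into two 6 by 3 cm pieces, one per jar. Randomly pick three pigs to have the oral half in Triton and the aboral half in Tergitol, reversing this for the other three. With the luminal face up, notch each piece's upper long edge near its right corner. Average the three discs per piece and compare detergents within pigs.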